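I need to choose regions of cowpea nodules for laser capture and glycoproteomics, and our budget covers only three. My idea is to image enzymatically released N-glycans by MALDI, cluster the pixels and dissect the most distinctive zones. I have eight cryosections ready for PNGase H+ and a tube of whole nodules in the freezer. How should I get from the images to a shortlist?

Start with the whole nodules, fixing them in 10% formalin for 24 hours and embedding them in paraffin. Your unfixed sections could yield no N-glycans, leaving you to cluster background. Dewax and rehydrate the new sections, steam them in citraconic buffer near pH 3 for 30 minutes, and dry them without a water exchange, since PNGase H+ needs acid. Results vary among labs and the evidence is slim, so verify on one section that xylosylated and core-fucosylated glycans appear. Then cluster on annotated glycans alone to pick your regions.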